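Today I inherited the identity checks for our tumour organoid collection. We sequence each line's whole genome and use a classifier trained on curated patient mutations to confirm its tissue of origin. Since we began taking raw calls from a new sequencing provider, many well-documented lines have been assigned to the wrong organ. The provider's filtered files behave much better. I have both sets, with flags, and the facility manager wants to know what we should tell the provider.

I could simply report too many false calls, but that gives them little to act on and assumes that all errors matter equally. Random errors should mostly blur a profile. One error repeated in the same context could steer many lines towards the wrong organ, so I will look for that first.

I need trinucleotide spectra, all 96 classes, for rejected, accepted and training mutations, organ by organ. If the same class is swollen in colon and pancreas alike, I will check whether it lies in homopolymers.

Then comes the real test. With the model unchanged, I will drop only the rejected calls of each suspect class in turn. The extra lines correctly assigned, divided by the extra lines correctly assigned under full filtering, gives that class's share. It could be most of the loss, though I have no assurance of that for organoids. I will verify it on lines kept aside, using an equal-sized deletion of other rejected calls as my control.

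If it holds, I can send the provider a specific error. Either way, our identity checks move to fully filtered files.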